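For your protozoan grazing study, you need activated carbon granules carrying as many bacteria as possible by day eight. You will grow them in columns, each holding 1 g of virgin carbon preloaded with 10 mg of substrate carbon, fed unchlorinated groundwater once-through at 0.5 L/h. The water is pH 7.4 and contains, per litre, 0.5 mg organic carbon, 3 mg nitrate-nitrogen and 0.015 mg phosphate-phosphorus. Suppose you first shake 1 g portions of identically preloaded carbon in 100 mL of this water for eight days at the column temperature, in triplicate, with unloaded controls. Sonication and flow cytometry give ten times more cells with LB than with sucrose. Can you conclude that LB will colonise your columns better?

The flasks predict the columns only if the same thing limits growth in both. Carbon loading is matched, the unloaded controls account for growth on groundwater and granules alone, and unequal recovery by sonication is an unlikely source of a tenfold gap. However, LB also supplies nitrogen and phosphorus, whereas sucrose supplies neither.

Assuming a yield of about 40%, 10 mg of substrate carbon could make 4 mg of biomass carbon. At typical bacterial composition, this requires roughly 1 mg of nitrogen and 0.1 mg of phosphorus. Each flask's 100 mL of water contains 0.3 mg of nitrogen and only 0.0015 mg of phosphorus. Unless the granules release appreciable phosphate, the sucrose culture therefore has just 1–2% of the phosphorus it needs. Starved cells can economise severalfold, but hardly enough to close that gap. LB carrying 10 mg of carbon should bring phosphorus on the order of 0.1 mg, largely from yeast extract, along with ample nitrogen. This alone could produce the tenfold difference.

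Each column, by contrast, receives 0.5 L/h for 192 hours, or 96 L. That delivers 288 mg of nitrogen and 1.44 mg of phosphorus, about fourteen times the estimated phosphorus requirement. Attached cells will not capture it all, but the shortage imposed by the flask is greatly eased. Flow also removes weakly adsorbed nutrients that a flask retains, and brings 48 mg of native organic carbon, any degradable part of which feeds both treatments. LB might still win through faster growth or better retention, but the flask result cannot separate those advantages from its phosphorus content.

It therefore cannot be concluded that LB will colonise the columns better, because there is a substantial risk that the ranking reflects phosphorus starvation peculiar to the flasks. The substrate should be chosen by comparing attached cells on day eight in replicate columns run at the intended flow.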